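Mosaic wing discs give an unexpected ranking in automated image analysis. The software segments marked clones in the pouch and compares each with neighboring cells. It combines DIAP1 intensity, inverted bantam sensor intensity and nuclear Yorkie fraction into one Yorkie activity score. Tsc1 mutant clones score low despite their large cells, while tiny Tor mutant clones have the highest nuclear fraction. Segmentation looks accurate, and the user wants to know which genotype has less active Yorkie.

**Cause.** Such scores arise from protein abundance, microRNA activity and localization, all of which TOR can uncouple from Yorkie-driven transcription. Losing Tsc1 raises TOR activity, lowering DIAP1 and bantam without detectable Yorkie inhibition. Both oppose apoptosis, so averaging them provides no independent confirmation. Reducing TOR makes Yorkie more nuclear and less phosphorylated, but less bound to targets.

**Remedy.** Abandon the combined score. Measure clone-to-neighbor ratios for fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, confirming sensitivity in Yorkie-knockdown clones. Never rely on flat ex-lacZ alone. Plot DIAP1 protein separately against diap1 transcription.

If disagreement persists, perform ChIP on 150–200 uniformly affected discs per genotype, since wild-type cells dilute mosaic samples. Include IgG, unrelated-locus and knockdown controls. For low TOR, induce inhibition across grown discs 8–10 hours before collection.

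**Interpretation.** Assign reduced activity to clones whose reporters fall, which are more likely to be the Tor clones. Support for these patterns is limited, so verify them with your alleles and do not extend the localization effect beyond the pouch.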